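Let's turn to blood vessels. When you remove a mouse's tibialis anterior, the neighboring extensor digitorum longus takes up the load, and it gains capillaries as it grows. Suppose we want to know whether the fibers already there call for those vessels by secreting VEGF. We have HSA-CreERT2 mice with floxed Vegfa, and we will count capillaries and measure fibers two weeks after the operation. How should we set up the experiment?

Many of you would keep the tamoxifen going, because satellite cells will bring intact Vegfa into the fibers. But think about what drives this Cre. It's the skeletal actin promoter, and that comes on as progenitors differentiate. Once satellite cells wake up, tamoxifen seems to knock out the gene in their offspring as well, probably ahead of fusion. If the muscle then adapts poorly, whose VEGF was missing? You can't tell. And disturbed fusion alone can cost you over half the fiber growth.

So here is the decision that counts: finish dosing while the muscle is quiet. Call surgery day zero, and give five daily doses from day minus eighteen to minus fourteen. Then wait. Two weeks is a cautious guess, and a durable protein could need more. From surgery onward, no tamoxifen.

Next, prove the knockout in unoperated muscle, since loaded muscle is full of newcomers that can express the gene.

What about those incoming alleles? You measure them. Look for the transcript within fibers by in situ hybridization, and calculate the unrecombined share of myonuclei as 1 − e × N0/N1. Here e is starting recombination efficiency, N0 is nuclei per sham fiber, and N1 is nuclei per overloaded fiber. Imagine e is 0.9 and nuclear number rises by a fifth. A quarter of the nuclei are now intact, so normal capillary growth might settle nothing. You could add a separate, continuously dosed group, provided you read it as a knockout in fibers and differentiating progenitors together. Pax7-CreERT2 mice would help untangle it.

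Now, the support for all this is indirect, and different labs get different answers. Check for yourselves. Between days three and seven, sort myogenic cells, keeping the differentiating ones, and wait longer next time if tamoxifen has caused recombination there.

Finally, score growth by cross-sectional area, because weight can mislead, and catch new fibers with embryonic myosin around day seven. By fourteen, it's mostly gone.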